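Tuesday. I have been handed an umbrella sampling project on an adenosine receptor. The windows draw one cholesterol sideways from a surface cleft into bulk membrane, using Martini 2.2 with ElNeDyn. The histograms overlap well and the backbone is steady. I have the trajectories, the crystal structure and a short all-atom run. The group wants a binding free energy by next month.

First I must compare the cleft's bulky side chains with the crystal structure in every window, measuring each tip's distance to a core backbone bead. The network holds only the backbone, so a ring could swing into the lipid and leave me a beautifully converged profile of the wrong cleft. If one stays out, although both crystal and all-atom run keep it in, I'll restrain that distance at its reference value, starting from k ≈ RT/σ², with σ its atomistic standard deviation. Then I'll rerun from the inward pose, restrained throughout, and compare profiles.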